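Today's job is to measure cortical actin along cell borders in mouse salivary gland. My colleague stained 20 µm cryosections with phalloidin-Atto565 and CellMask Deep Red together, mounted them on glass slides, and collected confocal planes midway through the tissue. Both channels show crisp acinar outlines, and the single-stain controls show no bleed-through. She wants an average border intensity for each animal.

I first check what the sections sit on and how they were illuminated. On waveguide chips, phalloidin plus CellMask leaves bright surface deposits right where excitation is strongest, which calls for separate sections. These are confocal planes several micrometers above glass, where no waveguide surface contributes, so I can use the co-stained images. I will trace borders in the membrane channel, measure background-subtracted phalloidin intensity in a band of fixed width along them, and average the values for each animal.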